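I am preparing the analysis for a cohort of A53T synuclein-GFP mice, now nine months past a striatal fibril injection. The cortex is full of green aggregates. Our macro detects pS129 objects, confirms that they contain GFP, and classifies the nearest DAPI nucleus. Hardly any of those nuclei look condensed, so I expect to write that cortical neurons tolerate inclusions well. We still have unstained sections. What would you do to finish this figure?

I would recount before claiming tolerance, because two things could make these inclusions look harmless.

First, your macro never sees aggregates without pS129. Although uncommon, they often occur in pyknotic cells. Purely as arithmetic, if 5% are negative with 80% pyknosis, and the remainder have 2% pyknosis, you would report 2% when the answer is about 6%. The real proportions are poorly established, so measure yours.

Make the macro detect dense GFP bodies, including flame shapes, with cutoffs calibrated on unseeded transgenic cortex. Match each somatic body to its nucleus through the stack, and only then read pS129. Report the pyknotic share of all inclusion-bearing cells per animal, with positives and negatives also shown separately. Verify the negatives using anti-GFP and ubiquitin, and corroborate death with cleaved caspase-3.

Second, the hosts may no longer be mainly neurons. Stain neighboring sections for GFAP, NeuN and Iba1, and report each class, retaining unmarked cells. Astrocytes can carry inclusions for months while neurons last around a week, so healthy-looking survivors can conceal extensive neuronal loss.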